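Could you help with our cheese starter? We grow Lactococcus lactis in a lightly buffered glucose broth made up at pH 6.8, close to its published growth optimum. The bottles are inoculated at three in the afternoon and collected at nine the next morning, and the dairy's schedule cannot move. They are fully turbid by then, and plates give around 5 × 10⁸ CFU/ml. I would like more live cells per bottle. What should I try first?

Try starting the broth well above that optimum. The published value tells you where cells divide fastest, but yours make acid as they grow and then sit in it for hours. Extra base can leave more alive at collection.

Haemophilus influenzae shows how far this can go. Although usually grown near pH 7.5, it grows well in supplemented brain-heart infusion started at 9.0, where you can expect roughly four times the live cells at 18 hours. That figure has a narrow basis, and your organism needs its own test.

1. Adjust portions of cooled, autoclaved broth to pH 6.8, 7.5, 8.5 and 9.0, using 1 M NaOH, and filter at 0.22 µm.
2. Inoculate them equally and incubate from three until nine.
3. Measure the final pH and plate dilutions. CFU/ml equals colonies × dilution factor ÷ ml plated.
4. Do this on three separate days and adopt the starting pH with the highest count.

Do not judge by turbidity, which includes dead cells. Before switching, confirm that the chosen culture still sours milk normally.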